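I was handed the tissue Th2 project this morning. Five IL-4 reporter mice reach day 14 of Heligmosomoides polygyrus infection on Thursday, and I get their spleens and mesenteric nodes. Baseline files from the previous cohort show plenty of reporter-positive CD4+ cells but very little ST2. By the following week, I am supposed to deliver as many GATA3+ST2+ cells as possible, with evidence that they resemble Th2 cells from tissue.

These Th2 cells will arrive already primed by the infection, and what they still lack is a signal from tissue. That changes my first move, which would normally be to coat plates on Wednesday. Anti-CD3/CD28 would give me lots of GATA3 with hardly any ST2. I cannot cover both options by including IL-33, because the antibodies would still depress the ST2+ percentage and the number I can deliver. Worm antigen would also leave me with ST2-negative cells. I will therefore keep receptor stimulation out of my production wells, and I can do without IL-4 and anti-IFN-γ too.

On Thursday I will keep the whole CD4+ fraction, since the ST2-negative Th2 cells should give rise to a roughly half-positive population. My medium will be RPMI 1640, 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. I must check that the bottle has standard arginine, near 1.1 mM, and keep metabolic drugs out.

Each well of an uncoated 12-well plate gets 1.2 mL at 0.5 million cells/mL, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 from the outset. Adding just TSLP or just IL-25 would be wasted effort. I will try both, at 25 ng/mL apiece, on a separate plate because that product is less well understood. My controls will be IL-2 by itself and anti-CD3/CD28.

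Tuesday is day 5. I will judge the wells by absolute GATA3+ST2+FOXP3− counts, excluding FOXP3 because regulatory cells can also carry ST2. For identity, I want CCR8 up, some KLRG1, and amphiregulin in most IL-4 expressers after PMA/ionomycin. I will save supernatants, since secretion distinguishes these cells from the IL-2 control better than staining does.

My handover should claim resemblance only. CCR8 will probably fall short of tissue levels, and nothing here shows that the cells can settle in an organ.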